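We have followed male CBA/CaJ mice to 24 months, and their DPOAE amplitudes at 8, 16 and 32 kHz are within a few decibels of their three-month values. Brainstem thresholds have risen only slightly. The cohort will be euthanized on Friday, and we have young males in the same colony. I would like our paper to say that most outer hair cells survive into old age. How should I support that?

Most people would point to the flat amplitudes, but these can persist with around half to three quarters of the local outer hair cells missing. On Friday, fix the recorded cochleae and some from young males. Label whole mounts for myosin VI and with phalloidin, then count outer hair cells per 100 micrometers from apex to base. Cover all three frequency places, especially 8 and 16 kHz, because loss can start apically while the base looks intact. Base your claim on survival at each place, calculated as 100 × old density / mean young density.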